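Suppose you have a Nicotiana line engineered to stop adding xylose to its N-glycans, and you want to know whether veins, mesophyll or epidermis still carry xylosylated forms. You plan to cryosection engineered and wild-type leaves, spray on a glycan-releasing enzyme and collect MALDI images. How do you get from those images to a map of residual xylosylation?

A pixel shows a xylosylated glycan only if the glycan is present and the preparation delivers it for detection. An empty pixel therefore implies absence only when the preparation works.

That condition can fail completely. Soybean nodules yield dozens of N-glycans after formalin fixation and paraffin embedding, but no identifiable ones when sectioned fresh-frozen. If Nicotiana did likewise, incomplete engineering would look perfect. So begin with 24 hours in 10% formalin, then embed, section, dewax and rehydrate.

Next, you can score only the compositions you recover, so you want broad coverage. Steam for 30 minutes in citraconic buffer near pH 3, dry without exchanging into water, and digest with PNGase H+. Together these steps recover more compositions than the usual PNGase F procedure.

Finally, since the outcome varies with the laboratory and could vary with the plant, you need your own positive control. Compare glycan counts and locations in matched frozen and paraffin wild-type sections, using one enzyme batch. Map the engineered leaves in paraffin unless frozen sections do equally well, and score a region as negative only where its wild-type counterpart shows xylosylated glycans.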